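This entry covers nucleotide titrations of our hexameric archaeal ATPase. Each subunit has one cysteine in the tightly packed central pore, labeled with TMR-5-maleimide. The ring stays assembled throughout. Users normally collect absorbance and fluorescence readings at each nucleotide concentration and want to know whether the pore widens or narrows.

1. Judge separation by anisotropy, comparing 0.5 with 0.05 dye per subunit. Transfer between neighboring dyes (homo-FRET) depolarizes emission, so widening raises the heavy sample's anisotropy.
2. Confirm that sparse anisotropy stays flat and lifetimes match throughout, because mobility changes or quenching can mimic separation.
3. Use A520/A554 only as a state marker. Short-tethered dyes need room to stack, so a widening pore can strengthen the 520 nm dimer band. Evidence for this reversal is limited, so calibrate against known states.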